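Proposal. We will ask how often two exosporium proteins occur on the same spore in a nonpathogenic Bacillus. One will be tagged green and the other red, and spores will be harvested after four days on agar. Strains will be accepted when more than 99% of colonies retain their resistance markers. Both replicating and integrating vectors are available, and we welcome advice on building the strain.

Review. My concern is that the acceptance criterion records presence, while the conclusion concerns a finished product. Something can be present and still fail at a later, harder task, so such criteria overrate success. In ageing flies that fly poorly, for instance, a membrane stain can show long nerve branches whose synapses are deteriorating.

Resistant colonies would offer the same false comfort. They cannot show that a mother cell expressed each fusion, or that it matured and stayed on the spore. Missing labels would make the proteins seem to occur together less often than they do, suggesting spore subtypes that may not exist.

The choice of vector therefore matters. Replicating plasmids can leave many spores dark despite retention above 99%, perhaps through copy number variation, and two plasmids give mixtures of double, single and absent labels. Single-copy chromosomal fusions are less bright but typically label over 90%. Please integrate both in tandem at the amylase locus, with a terminator between them and each under its native promoter and ribosome binding site. Then select several hundred spores in brightfield from each independent preparation, and score both colours against an untagged control.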